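The marker CD69 builds up on stimulated T cells until it nears a plateau. At four hours, a sensitive receptor can be well ahead of a weak one, but by morning the weak one may have drawn level.

In pooled stem cell screens, potent differentiation factors act within a day. Their cells are then outgrown by undifferentiated neighbours, so a harvest days later misses strong hits. Both measurements arrive after the decisive phase has passed.

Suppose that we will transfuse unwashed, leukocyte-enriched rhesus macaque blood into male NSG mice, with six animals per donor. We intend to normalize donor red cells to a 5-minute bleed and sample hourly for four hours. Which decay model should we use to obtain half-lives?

Any decay model presumes that the first point precedes the action, but a quick, reversible change may already be at its extreme.

| Case | Early event | Late look |
|---|---|---|
| T cells | One receptor leads | Overnight stain |
| Screen | Potent factors act | Harvest after days |
| Transfusion | Cells may leave the blood | 5-minute bleed |

Here the late look is also the divisor, so it affects every point. Returning cells would mask clearance and inflate the half-life.

Human blood prepared this way is in a trough by 5 minutes in NSG mice, probably through sequestration. Its normalized red cells tend to exceed 100% over 2–4 hours instead of dipping. Macaque cells may do likewise, so postpone choosing a model. Sample a pilot densely from 1 minute, with about 20 µl of washed fluorescent mouse red cells in the dose. If donor cells rebound against a stable tracer, pilot leukoreduced cells instead. Fit only a declining curve, and check its half-life against the observed 50% crossing.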